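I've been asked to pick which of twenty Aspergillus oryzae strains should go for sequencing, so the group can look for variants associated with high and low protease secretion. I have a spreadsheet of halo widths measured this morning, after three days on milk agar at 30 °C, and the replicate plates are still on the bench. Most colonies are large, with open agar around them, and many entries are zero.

My groups depend on those zeros, which could be colonies covering their own clearing. I might end up studying growth rate by mistake. Earlier scoring could leave too little enzyme to detect, so I need digestion to continue with growth stopped. I'll mark the edges today and refrigerate everything, wrapped, at 4 °C for seven days. Then I'll recalculate each width as half the difference between clearing and colony diameters. The schedule is only lightly tested, so I'll verify that edges stay put and a known producer develops a halo, then confirm both extremes with supernatants before ordering sequencing.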